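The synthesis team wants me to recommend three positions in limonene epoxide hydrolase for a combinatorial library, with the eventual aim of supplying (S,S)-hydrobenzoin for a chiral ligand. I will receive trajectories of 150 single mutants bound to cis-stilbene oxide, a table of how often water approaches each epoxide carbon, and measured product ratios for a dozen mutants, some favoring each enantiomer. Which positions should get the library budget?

Before scoring any position, I must check that table against the dozen measured mutants. It has to pick out both product preferences and do better than a constant guess of the majority one.

My recommendation would inherit every error in those near-attack counts, and with this enzyme and epoxide about half their enantiomer calls are wrong. I could fund irrelevant sites while omitting the one that flips selectivity. Requesting longer or additional trajectories wouldn't change that.

If the table fails, it excludes no position. I'll ask for enantiomeric excess measurements on mutants around the pocket. For a few, I could calculate both transition states with a density functional theory cluster model and see which lies lower. That has only modest backing, all from highly selective enzymes, so it must also reproduce our knowns. I can't rank sites by gaps that are some 5 kJ/mol off, or trust the direction for weakly selective mutants.

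Failing a validated table, I'll give the budget to the three positions with the best measured shifts toward (S,S).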